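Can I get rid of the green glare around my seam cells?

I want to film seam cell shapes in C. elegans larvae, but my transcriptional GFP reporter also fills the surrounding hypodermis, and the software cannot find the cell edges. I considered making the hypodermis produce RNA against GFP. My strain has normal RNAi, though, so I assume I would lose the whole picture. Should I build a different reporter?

Predicting a blank picture would probably get the seam wrong and cost you a usable reporter. A hypodermal hairpin can remove most local GFP while the adjacent seam looks undiminished, even with RNA transport intact.

Keep your strain and use the dpy-7syn1 promoter. Avoid native dpy-7, which has weak activity in dividing seam cells, the very cells you want to film. Downstream, place an outron, a few hundred base pairs of GFP coding sequence, an intron, the same fragment reversed and the p10 3′UTR. Inject this with a red co-marker.

Choose an unsaturated exposure for each tissue using siblings without the array, then photograph red animals at those settings. Classify each tissue's signal as absent, reduced or unchanged. Expect variation, and film animals with a dark hypodermis and a normal seam.

Run that comparison at your filming stage and for every new array. Support for seam sparing is thin, slight losses could go unnoticed, and experience elsewhere is mixed, with spread seen from neurons and pharynx. Should your seam fade, cross in a sid-1 mutation. Returning fluorescence points to transport, and persistent fading suggests a leaky promoter.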